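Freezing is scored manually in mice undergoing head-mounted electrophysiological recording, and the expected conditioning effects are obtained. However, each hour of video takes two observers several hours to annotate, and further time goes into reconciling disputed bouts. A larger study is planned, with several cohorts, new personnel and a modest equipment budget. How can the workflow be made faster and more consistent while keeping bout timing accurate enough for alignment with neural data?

Automate the first pass and have people review only uncertain bouts. Your reconciled annotations already provide training and validation data.

1. Write down one definition, such as no movement except breathing for at least one second, with a rule for brief interruptions.
2. Try ezTrack first, since it is free and quick, cropping out the cable where possible. If tether movement fools it, use DeepLabCut or SLEAP, labeling about 200 to 400 varied frames from implanted mice. Threshold body-point speeds, adding a SimBA classifier if grooming is misread. One consumer GPU is enough.
3. Validate on held-out animals, comparing onset and offset errors as well as total freezing. Aim to match the agreement between your observers, and use centered smoothing to avoid delaying transitions.
4. Fix the lighting and record at 30 frames per second or more, sending frame TTLs to the acquisition system or filming a sync LED.
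5. Review borderline bouts plus a random 10%, blind to neural data. Have newcomers pass a reference set, and revalidate each cohort. If disputed bouts show mice propping the headstage on the floor or wall, label them ambiguous and lighten or support the load before scaling up, since rest and freezing look alike in that posture.

If your headstages have accelerometers, try those before pose tracking, as they give sharp transitions already on the neural clock. Should automated timing remain too loose, adjusting proposed boundaries by hand is still much faster than scoring from scratch.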